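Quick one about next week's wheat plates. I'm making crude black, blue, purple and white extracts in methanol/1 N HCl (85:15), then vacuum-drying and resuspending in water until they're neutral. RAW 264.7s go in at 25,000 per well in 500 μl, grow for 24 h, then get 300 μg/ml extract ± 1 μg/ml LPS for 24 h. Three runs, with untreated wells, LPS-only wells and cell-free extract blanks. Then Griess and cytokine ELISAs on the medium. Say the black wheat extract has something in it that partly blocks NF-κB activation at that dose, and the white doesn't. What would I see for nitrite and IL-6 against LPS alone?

I'd start from the fact that LPS induces both iNOS and IL-6 largely through NF-κB, so a partial block should reduce both over 24 hours.

Could the pigment hide that? Anthocyanins turn red in acidic Griess reagent and absorb near 540 nm. But I'd roughly estimate low micromolar pigment from this much crude wheat extract, adding a few hundredths of an absorbance unit against a few tenths from LPS-induced nitrite. Your cell-free blanks subtract that, and the ELISA washes remove the colour.

I also wonder about cell loss mimicking inhibition. Drying and neutralising deal with the methanol and acid, and RAW cells would probably tolerate 300 μg/ml of cereal extract. A viability reading would support the interpretation, but I don't expect toxicity to drive the result.

So I'd expect black extract plus LPS to give lower nitrite and lower IL-6 than LPS alone, with both still above untreated wells, though not necessarily falling by the same percentage. White extract plus LPS should stay close to LPS alone, unless it acts through another route.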